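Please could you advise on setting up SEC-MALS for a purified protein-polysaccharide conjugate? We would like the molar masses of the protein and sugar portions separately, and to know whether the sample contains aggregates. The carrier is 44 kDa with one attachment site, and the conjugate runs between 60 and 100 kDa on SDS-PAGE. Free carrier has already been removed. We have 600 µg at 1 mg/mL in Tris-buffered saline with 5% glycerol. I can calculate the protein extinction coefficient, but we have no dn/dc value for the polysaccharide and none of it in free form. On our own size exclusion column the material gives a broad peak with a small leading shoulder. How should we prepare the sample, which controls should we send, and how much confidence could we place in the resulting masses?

Request conjugate analysis with UV, MALS and refractive index detection. Use dn/dc values of 0.185 mL/g for protein and an assumed 0.145 for polysaccharide, provided the glycan doesn't absorb at 280 nm.

- Dialyse into glycerol-free running buffer, such as TBS, spin hard and avoid freezing.
- Inject 100 µg in duplicate on a Superdex 200, or Superose 6 if it elutes near the void.
- Send buffer and unglycosylated carrier, and request a BSA check.

Expect roughly 5 to 10% uncertainty for protein and 10 to 20% for glycan, and reprocess with 0.13 and 0.16 to test sensitivity. Broadness is normal, and SDS-PAGE masses are unreliable here. A protein mass near 44 kDa in the shoulder means longer glycans, whereas 88 kDa or more indicates aggregates.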